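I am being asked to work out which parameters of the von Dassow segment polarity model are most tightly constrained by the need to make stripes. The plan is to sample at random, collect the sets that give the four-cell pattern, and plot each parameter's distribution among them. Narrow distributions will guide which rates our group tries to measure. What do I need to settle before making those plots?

The obvious first move is to seed wg and en and zero everything else. But that discards most workable sets, so my plots could confuse requirements of that start with requirements of the pattern.

Instead, I'll solve each set's ci, CI, CN, ptc and PTC steady state with no EN or HH. Those values go everywhere outside the en stripe, with zeros inside. With stripes seeded and WG equilibrated, I can expect around six times as many successes. I'll draw the distributions from that collection.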